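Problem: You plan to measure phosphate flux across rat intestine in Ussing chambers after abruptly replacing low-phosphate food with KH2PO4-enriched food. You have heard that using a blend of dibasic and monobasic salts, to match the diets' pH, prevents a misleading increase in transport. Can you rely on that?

Without matching, KH2PO4 adds acid that a sodium chloride control lacks, and uptake can rise after the switch. Blending does match pH, but whether it alters transport is uncertain. Jejunal vesicles show no rise with all diets at pH 7.2, yet that might reflect the base diet rather than acidity, and experience varies from lab to lab.

Prepare a 7:3 mix of K2HPO4 and NaH2PO4 by weight, at equal phosphorus. Verify slurry pH and tally the cations. Run low-phosphate, KH2PO4 and blend groups together in your chambers, and assign an increase to phosphate only if the blend group shares it.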